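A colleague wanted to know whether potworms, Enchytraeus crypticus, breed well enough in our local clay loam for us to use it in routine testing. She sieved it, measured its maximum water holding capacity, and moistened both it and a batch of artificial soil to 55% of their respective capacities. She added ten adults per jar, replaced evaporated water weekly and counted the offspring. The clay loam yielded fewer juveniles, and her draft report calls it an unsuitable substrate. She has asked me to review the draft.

This conclusion may blame the soil for a shortage of water. Worms respond to matric potential, the suction with which soil holds water, and fine pores hold it tightly. The customary 40–60% of capacity suits artificial soil, but a fine soil can be near −1,600 hPa even at 60%. Her artificial soil was probably near −40 hPa, or pF 1.6, where pF is log10 of suction in hPa.

I recommend repeating the test at equal suction. She should pack triplicate samples as in the jars, saturate them, and measure water content from pF 0 to at least 2.5 with a suction table and pressure plate. Fitted retention curves will give the artificial soil's pF at 55% and the clay loam's water content at that pF. She should wet it to that content, even if this means 65–80% of capacity, and check animal-free jars after two days.

The target comes from limited earthworm evidence, so she should confirm that potworms breed well at it in both soils before adopting it.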